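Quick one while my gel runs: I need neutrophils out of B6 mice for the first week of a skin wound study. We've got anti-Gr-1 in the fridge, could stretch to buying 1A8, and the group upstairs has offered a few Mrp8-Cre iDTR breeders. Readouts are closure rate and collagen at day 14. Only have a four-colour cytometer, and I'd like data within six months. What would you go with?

Buy 1A8. Anti-Gr-1 also removes Ly6C-high monocytes, confounding closure and collagen, and a few breeders are unlikely to deliver within six months.

Because 1A8 alone depletes poorly in B6, pair it with anti-rat kappa (MAR 18.5). Start with 25 micrograms of 1A8 daily and 50 micrograms of MAR 18.5 every other day, intraperitoneally, from two days before wounding through day 7. Give controls rat IgG2a plus MAR 18.5.

Pilot a few mice, checking blood on days 0, 3 and 7 and confirming with wound histology. Injected 1A8 masks Ly6G, so use CD45, CD11b, Ly6C and CD115, counting CD11b-positive, Ly6C-intermediate, CD115-negative cells.

If you can only afford 1A8, try 200 micrograms daily and expect some rebound. The breeders are your fallback if depletion won't hold.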